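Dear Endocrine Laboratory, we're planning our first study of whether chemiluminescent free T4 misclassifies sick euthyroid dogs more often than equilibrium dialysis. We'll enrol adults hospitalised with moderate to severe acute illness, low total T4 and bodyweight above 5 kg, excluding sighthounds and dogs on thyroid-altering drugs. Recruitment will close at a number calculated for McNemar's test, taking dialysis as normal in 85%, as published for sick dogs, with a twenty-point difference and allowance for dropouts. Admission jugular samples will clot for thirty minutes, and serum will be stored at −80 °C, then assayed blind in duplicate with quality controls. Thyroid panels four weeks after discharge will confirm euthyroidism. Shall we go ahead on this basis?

We can follow the samples first and then ask how many dogs we need. Free fatty acids can displace T4 from binding proteins during warm storage, but a short clotting time and freezing at −80 °C limit that. The exclusions deal with breed and drug effects. True hypothyroidism could be mistaken for assay error, which the follow-up panel addresses, although slow recoveries and deaths will draw on the dropout allowance.

Now let's look at whom the 85% describes. It is a figure for sick dogs, whereas we are selecting those with moderate to severe illness and an already low total T4. Some of that fall reflects reduced protein binding, which dialysis handles well. However, more severe illness also suppresses TSH and thyroid output, so free T4 really falls. We have excluded the dogs most likely to have normal dialysis results, and our proportion could be well below 85%, although results in such dogs differ widely between laboratories, with some finding dialysis nearly always normal.

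That matters because McNemar's test uses only the dogs on which the methods disagree. With more values near or below the lower limit, we may get disagreements in both directions, or both assays may read low and narrow the gap. As a rough illustration, at 80% power and 5% significance, a twenty-point difference needs about 55 dogs if 30% of pairs disagree, but about 95 if half do. Closing at the original number could therefore leave a real difference undetected, and as this is our first study, we have no local figures to reassure us.

I am fairly confident that 85% is optimistic for this group, though less sure how much power we risk losing. We should go ahead with one change, replacing the fixed recruitment target with a prespecified internal pilot. After roughly thirty dogs, we would recalculate the number from the observed overall discordance, without testing which assay is better, and extend recruitment if needed.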